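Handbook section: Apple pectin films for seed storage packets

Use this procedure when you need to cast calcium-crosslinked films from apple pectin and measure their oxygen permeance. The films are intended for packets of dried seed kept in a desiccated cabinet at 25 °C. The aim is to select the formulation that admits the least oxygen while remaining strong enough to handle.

Treat the calcium salt as a variable, because adjusting only the amount of chloride can miss a better film. For one citrus pectin, propionate and acetate give lower dry oxygen permeance than chloride at matched calcium. That has not been established for apple pectin, and outcomes vary among laboratories, so always run both salts.

1. Prepare each batch from 3.0 g pectin, 0.90 g carboxymethylcellulose and 0.30 g oleic acid in 75 mL water. Omit glycerol, since the benefit is not established in films plasticized with it.
2. Weigh 354 mg anhydrous calcium propionate for each test batch, or 335 mg calcium acetate monohydrate if propionate is unavailable. Weigh 279 mg calcium chloride dihydrate for each control. All supply 1.9 mmol calcium, so dose cannot explain a difference. Extra calcium risks cracking.
3. Dissolve the salt in 25 mL water and add it at 75 °C, stirring vigorously to spread the calcium evenly. Continue for 30 minutes, then cool. Allow for a test mix up to roughly twice as viscous as the control.
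4. Cast with the blade at 1.2 mm and dry at 40 °C for 18 hours. Make at least four independent films per salt, so that you can estimate the scatter.
5. Measure oxygen permeance at the cabinet's humidity, because a ranking at one humidity need not hold at another.
6. Multiply each permeance by that film's thickness, so that a thicker film does not pass for a better material. This comparison tells you whether the salt helps, without identifying a mechanism.
7. If the test films are no better, examine them for pinholes and cracks, leak-test the cell, and confirm that readings are above the instrument's limit. Any of these faults can conceal a gain.
8. Make the packets with the new salt if its values are lower by more than the replicate scatter. If sound measurements show no such gain, use chloride.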